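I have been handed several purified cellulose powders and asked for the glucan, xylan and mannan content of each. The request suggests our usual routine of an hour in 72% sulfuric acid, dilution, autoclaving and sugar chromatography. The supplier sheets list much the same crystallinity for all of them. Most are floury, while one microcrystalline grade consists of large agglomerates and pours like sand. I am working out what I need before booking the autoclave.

The sandy grade is the one to watch. Coarse agglomerates can survive an hour's swelling, probably because acid enters them slowly, and matching crystallinity is no reassurance. I would miss glucose and overstate hemicellulose's share.

I will ball-mill and dry that powder, wet triplicate 5 mg portions with 50 µL of 72% acid, and allow four hours at room temperature. Then I will add 1.45 mL of water, autoclave with recovery standards at 121 °C for an hour, centrifuge and look for pellets.

Since four hours has thin support, I also need one-hour tubes and an easily hydrolysed control. More glucose with unchanged xylose and mannose would show that the hour was too short. I expect those minor sugars to survive, but falling xylose would mean degradation.

I must total the polymers against weighed dry mass, correcting for standard recovery and the water added by hydrolysis, because scaling to 100% would conceal any loss. If several percent is still missing, I will check lignin and extractives and report the gap.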